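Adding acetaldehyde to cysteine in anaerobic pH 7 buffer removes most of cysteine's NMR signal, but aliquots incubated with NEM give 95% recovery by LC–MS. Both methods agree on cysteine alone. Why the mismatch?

Both methods are probably right, because NMR sees free cysteine while NEM captures everything that can become free during the incubation. Acetaldehyde and cysteine reversibly form 2-methylthiazolidine-4-carboxylic acid. In the NMR tube, that adduct dominates. NEM irreversibly removes the little free cysteine present, so the ring keeps reopening until nearly all of it has become Cys–NEM.

The quickest check is in the spectra you already have. Look for new methyl doublets around 1.5 to 1.6 ppm, with two sets of signals because the adduct forms as two diastereomers. Their integrals should account for the missing cysteine. Then add excess fresh NEM directly to the tube, holding the pH at 7, and follow it over time. The adduct should disappear as Cys–NEM grows and acetaldehyde returns.

If you can't spare the instrument time, vary the NEM incubation from seconds up to your usual duration and stop it with acid. Cysteine alone should react almost immediately, whereas the mixture should show a small burst followed by a slower climb.

For free cysteine, use NMR on the undisturbed mixture, with an internal standard, a fully relaxed acquisition and a tightly sealed tube, since acetaldehyde is very volatile. A brief NEM pulse can approximate it, but validate that against NMR because dilution also shifts the equilibrium. Report your current LC–MS result as free plus reversibly bound cysteine.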